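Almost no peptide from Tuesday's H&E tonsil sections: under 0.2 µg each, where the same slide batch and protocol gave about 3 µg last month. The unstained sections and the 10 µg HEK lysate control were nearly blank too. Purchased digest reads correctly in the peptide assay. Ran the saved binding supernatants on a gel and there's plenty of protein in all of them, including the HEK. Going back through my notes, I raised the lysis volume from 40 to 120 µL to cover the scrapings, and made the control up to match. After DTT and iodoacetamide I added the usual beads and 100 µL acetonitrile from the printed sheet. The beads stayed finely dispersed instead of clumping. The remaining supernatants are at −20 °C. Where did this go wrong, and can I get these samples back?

The acetonitrile was too dilute for binding, and you should get most of the protein back from the supernatants. Adding 100 µL to 40 µL gives about 71%, but adding it to 120 µL gives only 45%, or less counting the DTT and iodoacetamide. That explains the dispersed beads, the failed HEK control and your gel.

Try the rescue on the HEK first. Thaw it, warm and mix until any SDS dissolves, and measure the volume. Add your usual amount of fresh beads, then 1.75 volumes of acetonitrile to reach about 80%. For 200 µL of supernatant, that is 350 µL. Stay in the same tube if it fits, since protein may have precipitated in the freezer. There is no need to reduce or alkylate again.

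Mix for 10 to 15 minutes, look for clumping, then wash and digest as usual. Keep the new supernatant until the peptide assay confirms recovery, then process the tonsils. Expect somewhat less than 3 µg, given what went on the gel.

If binding is still poor, precipitate with at least four volumes of cold acetone overnight at −20 °C and digest the washed pellet.

Change the printed sheet to specify three volumes of acetonitrile per total aqueous volume, including reagents and beads, so it always gives 75%.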